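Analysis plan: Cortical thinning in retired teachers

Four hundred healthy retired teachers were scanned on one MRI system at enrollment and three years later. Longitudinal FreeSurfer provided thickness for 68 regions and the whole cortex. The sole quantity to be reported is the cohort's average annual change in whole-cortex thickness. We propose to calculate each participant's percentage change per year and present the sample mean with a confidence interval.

Whole-cortex averaging can disappoint when the aim is to tell individuals apart by their thinning rates, because it shrinks the true differences between people about as much as it shrinks error. Our target is a single cohort average, so those differences are not the signal. Reducing either source of variance narrows our interval.

We will therefore proceed as proposed. We will average the annual percentage changes, divide their standard deviation by the square root of the sample size, and use that standard error to form a 95% t interval.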